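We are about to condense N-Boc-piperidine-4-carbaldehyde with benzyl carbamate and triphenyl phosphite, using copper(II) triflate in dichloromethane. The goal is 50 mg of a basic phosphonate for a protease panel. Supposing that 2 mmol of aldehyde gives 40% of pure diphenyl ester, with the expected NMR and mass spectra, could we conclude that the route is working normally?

Best answer: An acid-labile group in a Lewis acid reaction is a fair reason to pause, because premature unmasking can send a substrate down another path. Doubly Boc-protected 5-aminopentanal gives 5% or less, possibly because losing one Boc leaves a flexible chain that cyclises onto its aldehyde. That substrate is better replaced by the azide.

Your nitrogen, however, is part of a piperidine ring, and its Boc carbamate has no N–H. Boc-protected piperidine side chains are known to work in this condensation, giving roughly 30–50% as diphenyl esters.

So yes, 40% would be an ordinary result, and 0.8 mmol would be ample for your purpose. Keep the route, remove the Boc with acid in the usual way, and purify the amine salt for your panel.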